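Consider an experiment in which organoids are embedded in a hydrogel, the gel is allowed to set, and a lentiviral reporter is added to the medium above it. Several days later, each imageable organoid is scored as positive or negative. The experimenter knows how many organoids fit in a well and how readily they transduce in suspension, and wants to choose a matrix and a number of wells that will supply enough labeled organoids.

Each positive score arises from two events: vector reaches an organoid, and at least one cell is transduced and expresses the reporter. The positive fraction is therefore roughly p = a × s, where a is the probability of access and s is the probability of labeling given access.

Successful suspension labeling shows that s is high. In set Matrigel, a is close to zero, so p is too. It is tempting to carry that value over to any gel containing Matrigel, especially one that also contains tight-meshed alginate. However, access is a property of the finished mixture. Combining Matrigel 1:1 with packed 0.5 wt% alginate microgels largely removes the barrier, bringing p to nearly 0.9. Large pores or weak protein binding might explain this, but neither is established.

Choose that mixture and seed near its surface. With n imageable organoids per well, obtaining N positives requires N/(n × p) wells. For N = 150, n = 30 and p = 0.85, prepare six.

Evidence is limited to one organoid type and reporter, so estimate your own p with pure Matrigel, suspension-transduced and vector-free controls. Count labeled cells separately, because p does not measure uniformity.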